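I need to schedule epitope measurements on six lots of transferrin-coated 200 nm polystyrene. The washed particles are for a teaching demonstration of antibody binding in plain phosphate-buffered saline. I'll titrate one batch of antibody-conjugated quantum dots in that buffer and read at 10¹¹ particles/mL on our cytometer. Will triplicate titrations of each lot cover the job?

Probe brightness can vary between batches, but I'm using just one.

I am using binding in a clean tube to predict binding elsewhere, which fails if the destination supplies something that covers the sites. For these particles, 50% serum cuts labelling to about 5–20% of its buffer value, probably through a loose layer of protein. If they were headed there, I'd overrate every lot and would need a second set of runs.

That layer has to come from the medium, though, and the demonstration uses the same plain saline as my assay. There are no serum proteins to form it.

I'll book eighteen titrations, all in buffer, with every lot represented in each of three sessions. Each gets an hour at 37 °C and identical settings, and I'll compare background-subtracted plateaus.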